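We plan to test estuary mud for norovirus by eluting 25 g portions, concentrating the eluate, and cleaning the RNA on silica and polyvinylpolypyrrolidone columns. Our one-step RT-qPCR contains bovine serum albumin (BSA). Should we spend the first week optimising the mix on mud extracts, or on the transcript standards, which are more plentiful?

Use the extracts. A concentrate brings its own chemistry into a reaction, and clean standards cannot reveal what that suppresses. Parasite PCR on cat faeces shows the danger, since inhibitors can survive an extraction kit and conceal infections. I suspect that humic material from your mud could similarly turn weak positives negative.

In water concentrates cleaned your way, BSA alone may hardly help, while T4 gene 32 protein can gain several cycles. Laboratories report mixed outcomes, so check it in mud. Add it at 25 ng/µL with 400 ng/µL BSA, and compare that with BSA alone, using norovirus RNA spiked into extracts and water in triplicate. Choose the mix with fewer failures and less delay, and dilute or repurify extracts still over two cycles late.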